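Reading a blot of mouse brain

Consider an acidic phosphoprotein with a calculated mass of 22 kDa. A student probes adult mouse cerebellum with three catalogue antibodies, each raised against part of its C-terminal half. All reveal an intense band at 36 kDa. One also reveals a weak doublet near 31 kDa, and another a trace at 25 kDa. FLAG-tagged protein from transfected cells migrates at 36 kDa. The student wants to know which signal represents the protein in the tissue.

The intense band seems to be supported three times over, but the clues can fail together. Antibodies with overlapping immunogens may share a cross-reaction. Intensity favors abundant proteins, whether or not they are the target. Finally, a tag can retard migration more than its mass predicts, so the native protein may lie below the standard. Each signal must therefore be tested in its own right.

The student first maps the immunogens and adds an N-terminal antibody. Extra bands do not disqualify a reagent from recognizing the correct one. Next, she runs tagged, untagged and empty-vector transfections in adjacent lanes and probes for the protein itself. The untagged product sets the reference position, and any tissue band above a longer, similarly modified tagged construct is suspect. She then consults mRNA data to select the brain region and age richest in the target.

The decisive experiment compares equal loads of knockout and matched wild-type tissue with every antibody. She looks for a band that weakens with all of them. She also verifies depletion, because a gene-trap allele may still yield full-length transcript.

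Where no clean knockout exists, a species whose protein differs within one immunogen provides another test. The candidate should vanish with that antibody and persist with one against a conserved region. A scarce phosphoprotein should first be concentrated on phosphate-affinity beads, so that its absence can be interpreted.

A band is assigned when it follows depletion, is recognized through unrelated regions and migrates consistently with the untagged protein. One that withstands effective depletion is probably nonspecific. Should the doublet qualify, mass spectrometry of each purified band can test whether phosphorylation distinguishes them. Without controls, only apparent sizes can be stated.

This approach rests on limited experience with acidic, disordered protein, so tag shifts must be measured afresh and lower bands earn no automatic preference. A verified knockout that already identifies the band with the same antibody and tissue makes the remaining work largely unnecessary.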